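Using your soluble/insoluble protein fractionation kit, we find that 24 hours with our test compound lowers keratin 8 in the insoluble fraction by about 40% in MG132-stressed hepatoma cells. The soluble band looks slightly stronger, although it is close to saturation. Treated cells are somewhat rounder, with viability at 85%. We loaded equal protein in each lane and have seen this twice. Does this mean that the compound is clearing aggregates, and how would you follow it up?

Not yet. The result fits clearance, but it could equally reflect less aggregate forming, particularly if the compound and MG132 were added together. My first suspicion is redistribution: normal keratin filaments are also insoluble, and phosphorylation during stress or mitosis solubilises them, which would fit rounder cells and a stronger soluble band. If filaments dominate the kit's pellet, their loss could even hide a rise in aggregates.

I would check these possibilities in order:

- To test redistribution, run total lysate, soluble and insoluble fractions by equal cell equivalents, since equal protein loading distorts the comparison when pellet size changes. Use a twofold dilution series to avoid saturation. Unchanged total K8 with a soluble gain indicates a shift, and increased phospho-K8 (Ser73 or Ser431) would suggest why.
- Early apoptosis can occur at 85% viability. Blot for cleaved PARP and caspase-cleaved K18, including floating cells. If these rise, lower the dose or shorten treatment.
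- The compound may reduce aggregate formation by slowing translation or weakening MG132's effect. A short puromycin labelling pulse and a proteasome activity assay will distinguish these.

The quickest start is to rerun your remaining samples at lower loading, probing the pellets for ubiquitin and p62 too. Then stain cells for K8 and p62. Fewer double-positive inclusions with an intact filament network would be encouraging. To judge aggregates by blot, pilot harsher washes that remove K8 from the pellets of unstressed cells but retain K8 and p62 after MG132. Keratin filaments resist extraction, so rely on imaging if you cannot separate the two.

To test clearance directly, form aggregates first, wash out MG132, and add compound or vehicle. Collect at 0, 6, 12 and 24 hours in three independent experiments, including untreated and compound-only cells. If the compound also lowers insoluble K8 in unstressed cells, it is probably affecting normal filaments.

Should preformed inclusions disappear faster, repeat with 50 to 100 nM bafilomycin A1 over the shortest interval showing the effect. Blocked loss would implicate lysosomal degradation, while dependence on MG132 washout would point towards the proteasome. For now, describe the finding as reduced insoluble K8.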